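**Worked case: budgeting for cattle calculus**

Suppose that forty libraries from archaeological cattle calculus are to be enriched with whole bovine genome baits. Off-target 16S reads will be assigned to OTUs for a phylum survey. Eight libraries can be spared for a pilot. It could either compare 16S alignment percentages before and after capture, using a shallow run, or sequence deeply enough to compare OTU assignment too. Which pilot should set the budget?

The cheaper pilot measures an intermediate as a substitute for the final product. A substitute works only while the relation between the two stays fixed, and a new processing step may change it. Here an unchanged alignment percentage could conceal a fall in assigned reads, leaving the survey underfunded.

In human calculus, whole human genome capture can roughly halve assignment despite a steady 16S percentage and very little host DNA, although phylum profiles remain similar. With the cause unknown, the same loss in cattle can be suspected but not assumed.

Choose the second pilot. Process captured and uncaptured reads identically, and compare their phyla at matched assigned depth. Then divide the shotgun assignment rate by the captured rate, and multiply the planned depth by the result, after checking that duplication leaves room for deeper sequencing.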